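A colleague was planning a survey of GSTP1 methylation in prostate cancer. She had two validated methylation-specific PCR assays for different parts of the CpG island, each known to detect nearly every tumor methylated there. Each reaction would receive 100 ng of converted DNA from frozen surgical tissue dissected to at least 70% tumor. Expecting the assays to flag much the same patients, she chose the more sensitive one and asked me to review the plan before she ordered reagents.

Her choice is sound. Two assays on one island often detect different patients when DNA is scarce and fragmented, as in urine, where a few tumor molecules may supply one target and miss the other. There, the combined yield should be forecast from independence with a modest discount. Her reactions, however, receive abundant tumor DNA, so chance absence of template is not a concern. Either assay also finds nearly every methylated tumor, leaving little for its partner to add. She should go ahead with one assay and her usual controls.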